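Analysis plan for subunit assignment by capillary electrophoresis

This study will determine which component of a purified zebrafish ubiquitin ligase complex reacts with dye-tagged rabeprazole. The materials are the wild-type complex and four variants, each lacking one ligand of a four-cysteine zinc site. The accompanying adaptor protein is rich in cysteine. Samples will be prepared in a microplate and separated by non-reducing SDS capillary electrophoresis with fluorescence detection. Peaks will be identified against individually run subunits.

A disulfide-linked label can leave its original cysteine whenever free thiols are available, so a fluorescent peak need not identify the initial target. Labelling a whole plate and blocking later could therefore falsely implicate the adaptor. Assignments will use only brief reactions containing N-ethylmaleimide (NEM) throughout. Coordinated cysteines largely withstand this alkylator and retain their reactivity towards the probe.

Each well will receive 10 µL of 0.2 mg/mL complex and 10 µL of fresh 40 mM NEM, at pH 7.5 and free of reductants and chelators. Ten minutes later, 10 µL of 3 µM probe will be added for 2.5 minutes at room temperature, followed at once by non-reducing sample buffer. Starts will be staggered to equalise timing.

Because the benefit is unverified in capillaries, a pilot at 0, 1, 10 and 50 mM NEM will identify the lowest level giving a sharp, selective peak, which will replace the default.

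An assigned peak must vanish on reduction and be absent with the non-activatable thioether probe. One variant retaining signal will not exclude the site, since a ligand may be dispensable. Peak areas will not be interpreted as occupancy.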